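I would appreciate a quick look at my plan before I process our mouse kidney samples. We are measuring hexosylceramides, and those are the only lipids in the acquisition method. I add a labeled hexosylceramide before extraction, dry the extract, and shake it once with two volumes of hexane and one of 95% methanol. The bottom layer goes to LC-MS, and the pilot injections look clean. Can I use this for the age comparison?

Yes, you can keep that preparation. The water would matter if you were measuring free ceramides, which move into hexane and lose more than half their methanol signal at 5% water compared with none. For those, 2% would be a better starting point. Your targets carry a sugar headgroup, however, and favor methanol throughout that range despite the similar name. Collect the bottom layer, dry it under nitrogen at 30°C, and reconstitute it. Then quantify against your labeled hexosylceramide and compare the ages with your normal quality controls.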